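A cell biologist would naturally assume that drugged epithelial cells pulling harder than controls have gained strength. Yet untreated sheets can slacken on closing, for unknown reasons, while MEK-inhibited sheets hold steady. The apparent gain comes from the controls. Any comparison can change because its reference has moved.

Exercise.

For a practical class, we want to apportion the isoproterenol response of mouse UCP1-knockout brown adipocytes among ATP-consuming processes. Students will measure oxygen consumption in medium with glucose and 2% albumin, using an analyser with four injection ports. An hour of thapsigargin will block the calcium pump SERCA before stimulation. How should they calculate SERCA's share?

Solution. A response needs a starting level, and here the treatment has time to change that level. Whatever it adds there gets deducted from the response. Resting respiration corresponds to the control sheet, although here the drug itself moves the reference. In these adipocytes, thapsigargin can raise resting respiration without altering the stimulated peak, so students could credit SERCA with a share that it doesn't have.

They should record untreated respiration, follow 5 μM thapsigargin or vehicle for an hour, then add 100 nM isoproterenol and read through the peak. Subtracting inhibitor-only wells would restore the error. Measure both rises from the pre-drug baseline and calculate 1 − (rise with drug / rise with vehicle). Assign SERCA a share only if that rise falls without toxicity. In these cells, expect nearly zero.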